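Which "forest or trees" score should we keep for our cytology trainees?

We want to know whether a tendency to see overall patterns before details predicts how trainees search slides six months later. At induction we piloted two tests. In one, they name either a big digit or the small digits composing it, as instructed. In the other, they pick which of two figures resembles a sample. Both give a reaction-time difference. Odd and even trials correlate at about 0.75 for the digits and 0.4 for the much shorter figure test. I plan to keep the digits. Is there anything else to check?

Your digit test tells people which level to attend to, and that matters more than its 0.75. Directed scores agree well within a sitting but drift between sittings, probably because a temporary state affects odd and even trials alike. Undirected matching seems to hold up better, even when scored by reaction time, so your ranking could reverse on retest.

Nor is 0.4 a ceiling. With few trials and a modest sample, it is too uncertain even after correction for length. I would do this.

1. Forecast from the design. Expect retest around 0.3-0.4 for the digits and, tentatively, 0.6-0.7 for matching. Make matching your leading candidate.

2. Mix about 32 free-choice trials, offering a global and a local match, with 32 that have just one correct match. Average the free choices, counting global as +1 and local as −1. For the others, subtract median correct global reaction time from median correct local reaction time. Skip accuracy differences and free-choice times, which repeat poorly at this length.

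3. If you retain the digits, inspect accuracy for each combination of level and congruence. Anyone below 0.6 in a cell may be answering the wrong level.

4. Bring the trainees back. Convert each session's odd-even correlation h into reliability, R = 2h/(1+h), then calculate stability = retest r/√(R₁ × R₂). Bootstrap trainees for intervals on both kinds of correlation. High h with low retest suggests passing states, which extra trials cannot cure. If retest equals or exceeds a low h, add trials before giving up on the score.

5. Correlate the scores within one session. The two matching scores should agree substantially but may be almost unrelated to the digit score, so the tests cannot substitute for each other.

The instability of directed tasks is well supported. Evidence for matching reaction times is thin, covering young adults with brief samples and interleaved choices, so check it over your own six-month gap.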